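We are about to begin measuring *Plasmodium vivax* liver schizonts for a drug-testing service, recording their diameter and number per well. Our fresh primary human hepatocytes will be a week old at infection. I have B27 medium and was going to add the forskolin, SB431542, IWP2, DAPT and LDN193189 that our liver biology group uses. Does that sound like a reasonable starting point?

I wouldn't adopt it on its maintenance record. With *P. falciparum* in week-old human hepatocytes, that cocktail supports schizont number and size poorly, yet single ingredients help: IWP2 for size and maturation, and either SB431542 or DAPT for numbers. Those effects aren't established for vivax, so treat the single additives as candidates. Compare plain B27 medium, the cocktail, and separate wells with IWP2 (0.5 µM), SB431542 (10 µM) or DAPT (5 µM). Hold donor, parasite batch and solvent constant, and adopt whichever medium gives the best vivax counts and diameters.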